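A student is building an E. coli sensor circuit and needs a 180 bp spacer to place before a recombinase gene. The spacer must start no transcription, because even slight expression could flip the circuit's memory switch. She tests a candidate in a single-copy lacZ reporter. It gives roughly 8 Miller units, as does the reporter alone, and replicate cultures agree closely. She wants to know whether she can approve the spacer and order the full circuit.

Hold the order until the spacer has been compared with a copy whose candidate promoters are disabled by point mutations.

**Question 1. Why does matching the reporter alone fail to qualify the spacer?**

The two constructs need not have the same background. A spacer can dampen read-through or destroy a cryptic promoter at the insertion site, then replace the lost signal with transcription of its own. That promoter would travel with it into the circuit and could flip the switch. Close agreement among cultures says nothing about this bias. The spacer may well be silent, but its status is so far unresolved.

**Question 2. What should she build and measure?**

She should identify possible −10 elements on each strand, using mapped transcription starts where she can. Each sigma-70 candidate gets one substitution, either adenine to thymine at −11 or thymine to adenine at −7. Other sigma factors call for different changes. Length, junctions and regulator binding must be preserved, and she should note that one change may silence two divergent promoters.

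Where several candidates point toward lacZ, she needs each single mutant plus a version with all of them disabled. That last version is the baseline, since a surviving promoter can strengthen when its neighbor is silenced. She then assays the original, the mutants and the reporter alone in one experiment, with host and medium held constant. Activity is the original's mean minus the baseline mean. With independent cultures, its standard error is the root of the summed squared standard errors.

**Question 3. How does the outcome decide the order?**

If disabling the candidates repeatedly lowers expression, the original spacer is active and should be rejected. An in vitro transcript of the expected length, absent from the mutant, would support this, though weak promoters may yield little. If expression does not fall, she can proceed on the limited finding that those elements showed no activity in those conditions. An overlooked promoter remains possible, and any replacement spacer needs its own baseline.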